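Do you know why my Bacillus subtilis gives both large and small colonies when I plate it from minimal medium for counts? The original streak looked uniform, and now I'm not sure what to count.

Count both sizes for now, keeping separate tallies, and use the total once you know that both are Bacillus. To find out, restreak two or three of each on LB beside your original stock and look at them under the microscope. There are three main possibilities:

1. Uneven recovery is the likeliest if both restreak to normal size. Starved cells and spores from minimal medium start growing at different times, so late starters make smaller colonies. Your total is valid, and sampling during exponential growth should even out the sizes.
2. A genetic variant is likely if the sizes breed true but the cells look alike. Both count as viable cells, but the culture is now mixed, so restart from the freezer and limit passage in minimal medium.
3. Contamination is likely if cell shape, pigment or colony texture differs clearly. Discard those counts, incubate some uninoculated medium and diluent, and use 16S sequencing if you remain unsure.

To check for spores, heat a sample at 80 °C for 20 minutes and plate it beside an unheated one.

Next time, vortex well at each dilution, use dry plates and aim for 30 to 300 colonies. Incubating overnight at 30 °C helps keep large colonies from spreading over small ones. Mark them, then check for latecomers the following day.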